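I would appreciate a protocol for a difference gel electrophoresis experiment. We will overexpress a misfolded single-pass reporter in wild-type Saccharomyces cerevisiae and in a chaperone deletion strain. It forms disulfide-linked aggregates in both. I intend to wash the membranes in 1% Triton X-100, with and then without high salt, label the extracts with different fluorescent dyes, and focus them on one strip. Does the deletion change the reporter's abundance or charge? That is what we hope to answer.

The most important change is to remove the Triton washes. They turn aggregates that dissolve almost completely in reducing focusing buffer into larger ones that resist it. Both dye channels would then represent only whatever reporter escaped the pellet, and an internal standard cannot correct for protein lost before labelling. Ordinary yeast proteins still dissolve, so the gel could look perfectly healthy.

1. Grow independent cultures of each strain, lyse them cold with protease inhibitors, remove unbroken cells and collect the membranes. Save a little of each as input.
2. Leave the membranes unwashed and accept the extra host spots. If cleanup proves necessary, treat every sample alike with 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF.
3. Suspend the membranes in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Labelling protocols often leave reductant out of the extraction, but these aggregates need it. Avoid heating, which promotes charge-altering carbamylation in urea.
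4. Clarify at 20°C for 45 minutes at 16,000 × g.
5. Immunoblot equal proportions of input, supernatant and pellet in reducing SDS buffer to confirm recovery from both strains.
6. DTT at this concentration interferes with labelling, so exchange the extracts into the dye maker's recommended buffer. Check that the reporter remains in solution afterwards.
7. Label the samples, swapping dyes between replicates and including a pooled standard. Quench, restore the reductant, combine and focus.
8. Run the second dimension and scan. Quantify the reporter only where it forms resolved spots, since solubility alone does not ensure that it will.

Should a batch get washed in Triton by mistake, 4% SDS with reductant will recover the reporter for an ordinary blot. That extract is unsuitable for direct focusing, so make new membranes for the fluorescent comparison and extract them unwashed.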